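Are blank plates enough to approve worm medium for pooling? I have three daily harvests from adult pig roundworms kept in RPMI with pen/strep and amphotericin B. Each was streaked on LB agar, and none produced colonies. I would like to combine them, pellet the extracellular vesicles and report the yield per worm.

No. Run mycoplasma PCR on each harvest first, and combine only the negatives. Mycoplasma from gut worms can survive those drugs, leave LB blank and pellet with vesicles, inflating your yield. An endotoxin test would miss it too. Until tested, report its status as unknown.

Next time, add ciprofloxacin to your existing drugs at 10 µg/mL in the washes and 5 µg/mL throughout culture, and pair daily plating with a mycoplasma assay. Support for these doses is limited, so compare worm movement and vesicle activity against cultures without ciprofloxacin.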